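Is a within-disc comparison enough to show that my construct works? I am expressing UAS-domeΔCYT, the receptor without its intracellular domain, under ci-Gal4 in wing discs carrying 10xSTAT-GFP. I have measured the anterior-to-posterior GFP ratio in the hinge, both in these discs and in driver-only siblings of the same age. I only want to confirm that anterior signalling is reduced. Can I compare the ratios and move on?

Yes, that comparison suits your purpose. The posterior becomes a misleading reference when the anterior expresses RNAi against dome or stat92E. Losing pathway activity raises expression of the ligand Unpaired, and with those hairpins the surplus escapes and lifts posterior signalling above normal. The ratio then mixes a loss on one side with a gain on the other.

You are using DomeΔCYT, which still binds Unpaired but cannot transmit the signal. It traps ligand where it is expressed and causes no comparable activation next door, so that reason to distrust the posterior does not apply.

Carry on as planned. Subtract background, use equivalent hinge regions in every sample, avoid saturated pixels and calculate one anterior-to-posterior ratio per disc. Compare the two genotypes with discs as your replicates. The siblings account for any natural difference between compartments, so a lower ratio in the experimental group can be read as anterior inhibition. Some remaining anterior GFP would be unsurprising, because this construct may give only a partial block.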